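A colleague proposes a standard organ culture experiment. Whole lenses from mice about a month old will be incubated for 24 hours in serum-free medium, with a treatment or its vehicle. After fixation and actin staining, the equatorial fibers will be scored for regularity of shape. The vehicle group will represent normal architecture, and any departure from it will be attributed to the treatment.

The weak point is the vehicle group. Under these conditions, equatorial fibers lose their hexagonal bases and develop extra protrusions with no treatment at all, so the comparison would start from a distorted baseline.

The most useful change is to supplement both groups with 1 ng/mL FGF2, for example in M199 with 0.1% BSA. This holds the youngest fibers close to normal and supports their elongation. The explant dose of around 100 ng/mL is a poor substitute, because tips already pack more tightly at 5–25 ng/mL.

The plan also needs lenses fixed at dissection, stained with phalloidin together with the controls and compared zone by zone. Look for smooth hexagons in fibers anchored at the fulcrum and posterior lamellipodia in those newly detached. FGF2 suppresses those normal lamellipodia too, so try a lower dose if they are needed and absent.

If the treatment is expected to reduce protrusions, add treatment and vehicle groups without FGF2, which could otherwise mask the effect. With these changes, the experiment should go ahead at 1 ng/mL.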